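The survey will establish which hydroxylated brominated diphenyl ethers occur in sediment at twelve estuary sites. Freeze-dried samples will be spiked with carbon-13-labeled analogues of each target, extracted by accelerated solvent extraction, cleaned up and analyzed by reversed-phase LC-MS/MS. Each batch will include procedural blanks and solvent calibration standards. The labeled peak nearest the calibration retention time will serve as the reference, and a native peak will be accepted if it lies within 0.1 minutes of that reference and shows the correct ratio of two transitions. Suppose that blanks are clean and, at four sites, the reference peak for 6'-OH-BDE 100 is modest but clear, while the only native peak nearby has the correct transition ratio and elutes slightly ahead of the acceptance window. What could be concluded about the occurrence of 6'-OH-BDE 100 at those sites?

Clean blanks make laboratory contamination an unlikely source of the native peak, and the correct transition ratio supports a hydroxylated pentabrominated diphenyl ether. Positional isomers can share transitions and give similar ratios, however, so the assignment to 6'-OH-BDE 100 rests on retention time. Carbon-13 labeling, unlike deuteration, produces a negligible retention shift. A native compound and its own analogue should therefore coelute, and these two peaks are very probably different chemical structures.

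A different structure in the extract can still have been the target in the sediment. Limited experimental evidence indicates that 6'-OH-BDE 100 partly transforms into a slightly earlier-eluting compound with the same transitions, especially during accelerated solvent extraction. This could not be inferred from the retention data, and neither the product's identity nor the fraction converted is established. Solvent standards understate the change, so a narrow window around the parent can miss the only measurable native signal.

The labeled analogue transforms too, which provides a simple check. Each of the four labeled traces should be examined for an earlier partner to the reference, with its offset confirmed in an extracted matrix spike. If the native peak coelutes with that partner, parent and product areas should be summed in each channel before the ratio is calculated, with standards and blanks treated alike. A native peak with no labeled counterpart should remain excluded, since other isomers share these transitions.

For now, 6'-OH-BDE 100 may occur at those sites, and absence cannot be concluded. Where coelution is confirmed, the survey should report a detection marked as based only on the transformation product.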